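How can an excellent root coloniser earn a mediocre score? Some clumping Bacillus strains grow thick films on seedlings in liquid. Rinse the roots before counting bacteria, and much of that growth shears away. The count favours strains that withstand washing, and the clumpers are underrated.

Now take a membrane protein that has been labelled where a small molecule binds, partly digested, and spun through a density gradient. A heavily labelled piece can stay near the top, possibly loosened by detergent. Analyse only the main band, and you give the other regions too much credit. In both cases, handling decides which part of the target gets counted.

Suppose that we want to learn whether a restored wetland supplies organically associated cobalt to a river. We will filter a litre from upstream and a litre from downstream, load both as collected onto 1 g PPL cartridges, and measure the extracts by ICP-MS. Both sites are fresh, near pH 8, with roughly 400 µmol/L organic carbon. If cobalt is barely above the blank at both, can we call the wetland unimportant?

The sorbent corresponds to the washed root or the main band. The water dripping out corresponds to the rinse or the top of the gradient. Here the sorting depends on charge: at pH 8, most organic ligands are ionised and leave with their metals. A real wetland contribution could go down the sink, and we would wrongly declare it absent.

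Gentler handling will not help, because we need to change the chemistry. You might expect acid to make matters worse by breaking complexes, and no analogy can settle that. In river water, however, pH 2 gives about fourfold better retention of organic matter, and retention wins. Expect four times the cobalt and twice the copper, though copper gains nothing halfway down an estuary.

So take both filtrates to a measured pH of 2 with trace-metal-grade HCl, load no more than about 1 mmol of carbon per gram, and compare the sites on replicated, blank-corrected cobalt extractable at that pH.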